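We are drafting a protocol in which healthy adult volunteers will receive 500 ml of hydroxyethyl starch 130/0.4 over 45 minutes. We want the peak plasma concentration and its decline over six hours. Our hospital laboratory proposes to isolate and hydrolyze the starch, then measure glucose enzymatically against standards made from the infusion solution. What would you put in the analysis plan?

Specify a validated total-glucose assay, such as o-toluidine on the hydrolysate, for every sample including the peak. It counts substituted glucose that enzymes miss, so it should be more accurate. In pigs given low-substituted starch, enzymatic results can be about a fifth lower by the end of infusion. Size and timing aren't established in people, so treat this as a risk and borrow no correction factor.

If the laboratory prefers enzymes, compare both assays on a few volunteers' pre-dose, end-of-infusion and final samples, plus cold plasma spikes. Keep the enzymes only if results agree within your tolerance.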